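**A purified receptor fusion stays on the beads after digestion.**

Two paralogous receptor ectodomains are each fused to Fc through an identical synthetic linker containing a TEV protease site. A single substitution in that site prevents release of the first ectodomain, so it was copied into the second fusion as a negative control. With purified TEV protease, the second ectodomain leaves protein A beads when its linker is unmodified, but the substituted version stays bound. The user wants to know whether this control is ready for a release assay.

**Likely cause.** The substitution is blocking cleavage as intended.

Copying a resistant design between paralogs is unreliable when a cellular protease cuts native sequence at an unknown position. The second receptor may be cut outside the altered region, and the alteration may remove a contact needed for surface presentation. Such cases require mapping the cut and screening candidates for partner binding.

In these fusions, the protease acts on the same engineered linker. The cut position is known, the substitution leaves both ectodomains untouched, and release from beads involves no trafficking. The design can be transferred directly.

**Action.** Run the ordinary digestion controls.

1. Load equal amounts of the unmodified and substituted fusions onto equal volumes of beads, and wash away unbound protein.
2. Split each batch in two. Add TEV protease to one half and buffer to the other, keeping time, temperature and mixing identical.
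3. Collect the supernatants. Wash the beads, and elute the remaining protein in sample buffer.
4. Run equivalent proportions of supernatant and eluate on a reducing gel, and blot for the ectodomain within the linear range of detection.
5. Calculate the released fraction as supernatant signal / (supernatant signal + bead signal).
6. Accept the control if the unmodified fusion shows protease-dependent release while the substituted fusion remains full length, with release close to its buffer-only value.

**If the controls look wrong.** Intact fusion in the buffer-only supernatant usually indicates overloading or inadequate washing, so load less and wash again. Weak release of the unmodified fusion calls for fresh enzyme or longer digestion. Slight cleavage of the substituted fusion after prolonged incubation calls for less enzyme or less time.

Once the controls pass, use the substituted fusion in the assay. No site mapping or redesign is needed.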